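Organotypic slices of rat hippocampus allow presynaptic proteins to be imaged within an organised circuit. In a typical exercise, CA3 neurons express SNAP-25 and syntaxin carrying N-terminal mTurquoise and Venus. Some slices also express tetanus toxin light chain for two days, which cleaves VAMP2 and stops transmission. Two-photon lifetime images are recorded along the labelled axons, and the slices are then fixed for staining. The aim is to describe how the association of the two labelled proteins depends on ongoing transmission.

Expect silenced boutons to remain FRET hotspots. Although a stable ternary complex needs all three SNAREs, FRET requires only that the labelled two lie close together. Blocking fusion clears the post-fusion cis complexes spread along the axon, but leaves a bouton-specific signal. Treating silenced boutons as zero therefore understates binding by roughly 10–15 percentage points.

1. Fit each decay with two exponentials, with lifetimes near 0.5 and 3.5 ns. Unless the software models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime. The bound fraction is A1 = fast amplitude/(fast + slow amplitudes).
2. Calibrate acceptor expression by immunostaining and compare axons at near-endogenous levels, because A1 rises roughly linearly with acceptor.
3. In untreated slices, calculate trans = A1(bouton) − A1(adjacent shaft). The shaft must lack docked vesicles, and cis complexes must have equilibrated along it.
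4. In separate slices, measure C-terminally tagged syntaxin and VAMP2, which report only cis complexes. Boutons and shafts should read alike, and total minus cis should agree with step 3.
5. Predict that silenced boutons will retain about the trans estimate, while their shafts approach background. Allow several points more if the labelled pair is syntaxin/VAMP2 and SNAP-25 is cleaved.
6. Before attributing hotspots to incomplete cleavage, stain for loss of VAMP2 and confirm that the shaft signal has disappeared. Check crowding with syntaxin/syntaxin, which should show negligible binding.

The remaining signal does not measure release readiness. It probably reflects binary complexes promoted by the active zone, but this is an inference, and tethering may contribute. Its expected size comes from cortical cultures and must be remeasured in slices. The prediction does not cover cleavage of a labelled partner, or acute block, when cis complexes may still be present.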